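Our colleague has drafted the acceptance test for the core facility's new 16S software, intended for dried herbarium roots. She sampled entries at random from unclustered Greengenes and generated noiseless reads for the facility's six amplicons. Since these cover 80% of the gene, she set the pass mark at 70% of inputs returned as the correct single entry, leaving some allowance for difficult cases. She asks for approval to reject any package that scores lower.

This test would reject a flawless package. Gene coverage does not translate into the share of identifiable entries, because one neighbour with the same sequenced bases is enough to create a tie. For such a panel, only about four entries in ten should be unique, roughly twice the share for V4. Extra regions make the tied groups far smaller while leaving most entries in one.

She should rebuild the answer key before choosing a pass mark. First, she should predict products for every database entry, tolerating about two mismatches per primer, and trim them to the bases read, excluding primers. Next, she should group entries that agree in every region, with "no product" counted as a state. The proportion that amplify and have no companion is the limit for unambiguous identification. She needs this count because the four-in-ten guide has been established for only one panel and database.

She can then score precision and recall on groups, demanding a single accession only where the group has one member. A package that correctly reports a tie should get full credit.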